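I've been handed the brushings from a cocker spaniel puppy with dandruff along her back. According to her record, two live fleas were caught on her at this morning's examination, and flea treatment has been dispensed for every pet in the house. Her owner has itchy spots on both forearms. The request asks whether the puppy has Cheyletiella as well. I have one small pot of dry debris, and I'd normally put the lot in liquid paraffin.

Is there any reason to hold some back? I would if treatment depended on finding a trace of flea dirt. A stray fragment is easy to miss in oil, so in that case I'd give half the sample to wet blotting paper and look for red halos once it had dried.

But fleas were caught on this puppy, and she is already being treated. No flea dirt result could alter that. The open question is mites, which paper cannot answer, and dividing the sample would only reduce my chance of seeing one.

So it all goes into paraffin as usual. I'll take out the loose hair, spread the debris thinly and add a coverslip, making a second slide if it's crowded. With the condenser down and the light moderate, I'll work across every row at ×40 total magnification, looking for mites and eggs and going to higher power for anything doubtful.

I'll note any flea dirt in passing. If I see no mites, I'll report them as not detected and ask for more scale, because the history is still suggestive.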